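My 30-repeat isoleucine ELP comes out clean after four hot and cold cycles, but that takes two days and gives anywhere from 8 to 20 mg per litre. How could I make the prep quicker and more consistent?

I would cut it to two cycles and tighten up the cold steps. Isoleucine ELPs have low transition temperatures, so the likeliest source of variation is protein that is still aggregated being thrown out with the cold pellets. Short leucine ELPs can stay aggregated well below the temperature at which they cloud, and yours may too. This version should fit into a day:

1. Lyse in about 30 mL of ice-cold, low-salt buffer per litre of culture, sonicating in short pulses. Rest it on ice for 20 minutes before clarifying, since sonication can warm it past the transition.

2. Add polyethyleneimine to about 0.5% to remove nucleic acids, unless your ELP is acidic, and spin at 16,000 g for 20 minutes at 4 °C in a prechilled rotor.

3. Add NaCl to a fixed concentration, starting with 1.5 M, warm to 30 to 37 °C just until cloudy (10 minutes at most), and spin warm for 15 minutes. Long incubations can make the pellet harder to dissolve.

4. Drain thoroughly, disperse at once in 5 mL of ice-cold water or dilute buffer, and mix on ice until the gel-like material has gone. Bath sonicate on ice for 30 minutes to break up remaining aggregates, then spin cold for 10 minutes. Not every construct needs sonication, so check by comparing the cold pellets from small sonicated and unsonicated portions on a gel.

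5. Repeat in microcentrifuge tubes with about 0.5 M NaCl and five-minute spins, adding more salt if it clouds poorly. Do a third round only if the gel calls for it.

On the first run, keep every fraction. ELP in a cold pellet calls for re-extraction with more cold buffer and sonication, and if that keeps happening, try cycling below about 0.4 mg/mL (over 50 mL for 20 mg). ELP in a hot supernatant calls for more salt. If the starting lysates vary, standardise on fresh transformants and a fixed harvest time, and compare yields per gram of cells. Short ELPs can stain poorly with Coomassie, so copper staining is useful here.

If two cycles are not clean enough and you have a His tag, a cold nickel column followed by one cycle is a reliable alternative. For frequent preps, organic solvent extraction of the cell pellet can purify hydrophobic ELPs in a few hours, though you would need to screen solvents first and remove them afterwards.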